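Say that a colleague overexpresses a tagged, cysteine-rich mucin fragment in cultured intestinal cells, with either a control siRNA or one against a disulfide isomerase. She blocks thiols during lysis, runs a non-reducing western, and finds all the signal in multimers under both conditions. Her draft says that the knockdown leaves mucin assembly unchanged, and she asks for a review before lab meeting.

"Unchanged" claims more than this blot can show. With no monomer in either lane, both are bound to score 100% multimer. Such a pattern can mask differences in highly cysteine-rich proteins, and she should find out whether it does for this fragment.

I would ask her for a partial-reduction comparison. She should use lysates with similar fragment expression, remove the excess thiol blocker, and equalize protein concentrations. Each then gets β-mercaptoethanol at 4% final, with one incubation time and temperature for all tubes. She shouldn't take it for granted that multimers withstand boiling at that dose.

The aim is to see monomer and multimer in the same lane. Complete conversion to monomer calls for less reductant, and no conversion calls for more. If nothing ever moves, she should suspect aggregation. After loading equally and transferring the full gel with its wells, she can divide multimer signal by the sum of monomer, dimer and multimer. She should rewrite her conclusion around the multimer remaining after identical treatment in independent knockdowns.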